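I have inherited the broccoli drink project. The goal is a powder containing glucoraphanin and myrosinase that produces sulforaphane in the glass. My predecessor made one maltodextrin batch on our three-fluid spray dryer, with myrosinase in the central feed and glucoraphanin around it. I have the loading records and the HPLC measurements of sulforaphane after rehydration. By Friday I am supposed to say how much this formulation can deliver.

Quoting this batch could understate what the formulation can deliver. Small glucoraphanin may diffuse into the droplet core, where myrosinase stays wet longest, and react before drying ends. That can matter more than enzyme damage. For alliinase, feeding enzyme inside costs upward of a fifth of the yield.

I will therefore make a batch with glucoraphanin inside and myrosinase outside. The benefit may not transfer if myrosinase acts slowly or suffers at the surface, so I will assay both arrangements against a blend of separately dried ingredients at matching loadings before giving a figure.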